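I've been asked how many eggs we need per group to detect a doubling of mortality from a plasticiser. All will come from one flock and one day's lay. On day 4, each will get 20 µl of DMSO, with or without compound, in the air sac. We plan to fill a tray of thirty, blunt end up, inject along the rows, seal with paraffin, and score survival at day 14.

Flock variation is the usual worry, but a single flock and laying date largely remove it.

What bothers me is that each subject waits, already dosed, while the others are done. A concentrated liquid left beside delicate tissue can do damage that grows with the wait, so position in the queue becomes a second treatment.

Here the embryo floats uppermost on the yolk, which in an upright egg probably puts it right beneath the DMSO. Even a few minutes like that reportedly increases mortality, though this is bench experience without a controlled comparison. I would expect extra deaths in every group, especially in the first rows. They could blur the plasticiser's effect, and any sample size based on a normal background would be wrong.

So the handling has to be settled before the arithmetic. I'll have solutions, labels, molten paraffin and a horizontal rack ready, and interleave the groups. Each egg gets drilled, dosed, sealed and laid on its side within seconds, before I touch another, and stays horizontal in the incubator. A pilot of vehicle-injected and uninjected eggs should show whether our losses are near the 5–10% expected by day 18. I'll calculate group sizes from the background we get with that egg-by-egg routine.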